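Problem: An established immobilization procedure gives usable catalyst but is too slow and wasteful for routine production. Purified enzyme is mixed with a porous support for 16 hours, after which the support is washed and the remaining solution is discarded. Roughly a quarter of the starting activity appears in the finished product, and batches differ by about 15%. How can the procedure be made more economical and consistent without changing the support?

I would first try offering less enzyme per gram of support and shortening contact to two to four hours. Overloading is a likely cause of low recovery, because excess enzyme either stays in solution or sits where substrate cannot reach it fast enough.

To check, run one protein and activity balance. Assay the starting solution, supernatant at 0.5, 1, 2, 4 and 16 hours, washes and finished solid, with an enzyme-only control alongside. Measure protein in the liquids and calculate binding from that, since activity can disappear without binding. The results tell you what to change:

- If much of the protein remains in solution, the support is saturated or binding is weak. Reduce the dose, then adjust pH and salt. Low salt favors ion exchange, while higher salt favors hydrophobic adsorption.
- If protein binds but the solid has little activity, gently crush a sample and assay it again. A rise indicates diffusion limitation, which calls for lower loading. No rise suggests inactivation on binding, so try shorter contact, milder pH or a protective ligand.
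- If the control loses activity, shorten the incubation, cool it or add a compatible stabilizer.
- If the control is stable but supernatant activity per mg of protein falls, mixing with the support is probably inactivating unbound enzyme. Try gentler mixing, checking that activity per gram of product holds up.
- If the washes carry substantial activity, match their pH and salt to the binding conditions, and consider mild crosslinking.

Next, compare a quarter, half and the full current dose. Choose the lowest dose and shortest time that meet your specification, judging cost per unit of finished activity with the support included. Check leaching and operational stability before adopting it, since covalent attachment can continue long after uptake ends. If high loading proves essential and the supernatant keeps its activity per mg, reuse it for a few batches, topping it up to the original activity.

For consistency, dose by freshly measured activity per gram of dry support, because stock strength and support moisture both drift. Prewet the support fully and fix the pH, temperature, mixing and wash volumes. Assay several samples from one batch to see how much of that 15% is measurement scatter, then confirm the revised procedure on three batches.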